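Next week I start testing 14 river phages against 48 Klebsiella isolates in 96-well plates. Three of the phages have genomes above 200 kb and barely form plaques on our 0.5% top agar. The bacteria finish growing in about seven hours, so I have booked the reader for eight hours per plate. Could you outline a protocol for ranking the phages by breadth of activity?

Extend each booking to cover a full 24-hour run. Certain jumbo phages leave turbidity untouched until the control has stopped growing, and an eight-hour run could record them as failures. This is known from very few phages, all on Pseudomonas, so watch whether yours do it.

Add roughly 0.1 phage per cell to 200 µL of exponential culture at OD600 0.1. Include replicate uninfected wells for every isolate, and read at 15-minute intervals.

For all 14 phages, divide the infected area from 0 to 24 hours by the corresponding control area. Treat values below 0.8 as susceptible, as long as that lies beyond your control scatter, and rank by the number of susceptible isolates. Report how soon the cumulative ratio crosses below 0.8 as a separate result. If curves are still dropping against their controls at the end, pilot a longer run.

Confirm with dilutions of purified phage, since lysates can carry other antibacterial substances. Try 0.3% top agar for your three large phages, whose plaques may be hidden at 0.5%.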